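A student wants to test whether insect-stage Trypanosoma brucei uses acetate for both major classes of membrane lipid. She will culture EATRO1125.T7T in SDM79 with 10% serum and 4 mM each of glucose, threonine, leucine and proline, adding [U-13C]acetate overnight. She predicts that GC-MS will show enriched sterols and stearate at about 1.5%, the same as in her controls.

Would that result show that acetate feeds only sterols?

No. In these cells, 14C-acetate enters fatty acids and sterols about equally, even though 13C GC-MS detects only the sterol label.

How should she measure incorporation?

She should label with [1-14C]acetate, separate methyl esters and sterols by thin-layer chromatography, and divide band dpm by the medium's dpm per nmol of acetate, correcting for splitting, loading, time and cell number.

What should she report from GC-MS?

She should name the labelled sterols and state that fatty acid enrichment is below detection.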